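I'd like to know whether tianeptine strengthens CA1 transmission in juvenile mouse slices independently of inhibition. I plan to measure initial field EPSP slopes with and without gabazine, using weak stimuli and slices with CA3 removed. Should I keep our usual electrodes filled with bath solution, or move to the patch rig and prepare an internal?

Runaway firing in gabazine is unlikely with weak stimuli and no CA3. A subtler issue with any simply filled electrode is whether it drains away a cellular regulator through which the drug acts. In whole-cell work, polyamine washout can boost AMPA currents and obscure tianeptine's effect, which is why patch pipettes should carry 100 µM spermine even at −70 mV.

But draining requires an opening into the cell. Your electrodes stay outside, so the neurons keep their own polyamines. Stay with field recordings and your usual filling solution. Reports of direct opioid enhancement vary between labs, and your planned comparison is the right check: enhancement that persists in gabazine doesn't depend on GABA-A disinhibition.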